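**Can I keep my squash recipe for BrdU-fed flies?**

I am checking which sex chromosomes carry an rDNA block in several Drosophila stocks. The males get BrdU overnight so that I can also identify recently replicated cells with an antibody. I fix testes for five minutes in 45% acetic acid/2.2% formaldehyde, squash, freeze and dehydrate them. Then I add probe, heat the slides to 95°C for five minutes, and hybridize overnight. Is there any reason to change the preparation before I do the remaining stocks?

**Best answer:** Keep your recipe and go ahead. That fixative is a standard choice for ordinary DNA FISH on squashes, and it spreads chromosomes well.

The time to worry about 45% acetic acid is in CO-FISH, where chromosomes are left undenatured and the BrdU-containing strand is selectively nicked and digested. There, even brief fixation can give signal without BrdU, probably because acid damage lets exonuclease III attack both strands. People doing that assay on testes should switch to 13% acetic acid/4% formaldehyde.

Your slides go to 95°C, so you are deliberately making both strands available to the probe. BrdU is only a replication marker, and your conclusion does not depend on one strand surviving while the other disappears. In fact, you should expect rDNA signal in flies that received no BrdU at all.

Fix the remaining stocks for the same five minutes, include a stock with known rDNA locations as a positive control, and counterstain with DAPI to identify the chromosomes. Then score presence and position in well-separated spreads as you normally would.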